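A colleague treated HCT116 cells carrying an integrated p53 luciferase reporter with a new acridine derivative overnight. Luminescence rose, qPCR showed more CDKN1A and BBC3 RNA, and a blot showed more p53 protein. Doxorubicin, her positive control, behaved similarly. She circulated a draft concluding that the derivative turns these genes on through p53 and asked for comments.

The draft supports only that these signals rose, with p53 dependence untested. Intercalators that displace histones can activate an integrated reporter without p53. At least one also induces endogenous targets that way, even though it raises p53 protein in wild-type cells. Doxorubicin damages both DNA and chromatin, so resembling it settles little.

The essential addition is to repeat the reporter and qPCR in matched wild-type and p53-knockout cells. Pool knockout clones and verify protein loss after treatment, because basal p53 is scarce. Include etoposide, which leaves nucleosomes intact and should activate the reporter only in wild-type cells, and CBL0137, which should activate it in both. Space doses closely to catch a narrow peak.

Normalize to cell number, confirm that knockout readings exceed background, and report both treated divided by vehicle and treated minus vehicle. If knockout abolishes induction, the conclusion stands. If induction survives, report a p53-independent component and look for histone loss from chromatin. Results differ between laboratories, so check this line before assuming either outcome.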